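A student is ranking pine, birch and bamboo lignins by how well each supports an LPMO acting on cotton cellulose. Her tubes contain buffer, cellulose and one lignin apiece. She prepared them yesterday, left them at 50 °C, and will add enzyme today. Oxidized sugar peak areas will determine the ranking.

**Which detail matters most?** Each tube's only electron donor has spent a warm day with cellulose before meeting the enzyme.

**Won't that release helpful phenolics?** Dissolved phenolics probably relay the electrons, but such a wait can still reduce product, for unknown reasons. She should start again from dry lignin, adding cellulose, buffer and enzyme in one sitting.

**How can she check?** Support is limited and varies between laboratories, so she should run replicate held and fresh tubes for equal reaction times. A held-to-fresh ratio of blank-corrected areas clearly below one rules out waiting.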